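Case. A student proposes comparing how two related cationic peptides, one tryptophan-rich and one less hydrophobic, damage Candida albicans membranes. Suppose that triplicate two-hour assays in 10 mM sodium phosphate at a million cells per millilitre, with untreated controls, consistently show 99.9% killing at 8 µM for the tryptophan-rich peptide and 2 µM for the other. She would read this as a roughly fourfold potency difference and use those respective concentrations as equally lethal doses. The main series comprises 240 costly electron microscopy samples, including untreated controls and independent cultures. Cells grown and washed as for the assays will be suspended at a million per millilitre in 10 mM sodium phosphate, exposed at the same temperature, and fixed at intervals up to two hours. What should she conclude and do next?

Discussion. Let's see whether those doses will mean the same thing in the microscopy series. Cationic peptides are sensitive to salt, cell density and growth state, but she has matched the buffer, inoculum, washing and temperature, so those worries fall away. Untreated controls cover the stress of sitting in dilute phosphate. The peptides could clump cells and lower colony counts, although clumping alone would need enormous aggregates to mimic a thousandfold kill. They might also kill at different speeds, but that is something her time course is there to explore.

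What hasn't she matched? Nothing in the plan changes a condition that sets the dose. The cells are grown and washed the same way, suspended at the same million per millilitre in the same 10 mM phosphate, and exposed at the same temperature for up to the same two hours. Each cell therefore meets the same amount of peptide at the same ionic strength. If she needs a larger pellet, she can use more of that suspension or pool tubes after fixation, and neither alters the peptide supplied per cell.

Could the ranking be different elsewhere? It could, since two related peptides need not tolerate salt equally, and a move to saline or growth medium would call for fresh doses. But she is making no such move. Nor does she need to know why the tryptophan-rich peptide is weaker. She needs the added concentration that gives a particular kill under these conditions, and consistent triplicates with untreated controls have given her that.

She should conclude that the less hydrophobic peptide is roughly four times as potent in this buffer, and expect the two doses to be equally lethal at two hours. She should go ahead with the 240 samples as planned, using 8 µM of the tryptophan-rich peptide and 2 µM of the other.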